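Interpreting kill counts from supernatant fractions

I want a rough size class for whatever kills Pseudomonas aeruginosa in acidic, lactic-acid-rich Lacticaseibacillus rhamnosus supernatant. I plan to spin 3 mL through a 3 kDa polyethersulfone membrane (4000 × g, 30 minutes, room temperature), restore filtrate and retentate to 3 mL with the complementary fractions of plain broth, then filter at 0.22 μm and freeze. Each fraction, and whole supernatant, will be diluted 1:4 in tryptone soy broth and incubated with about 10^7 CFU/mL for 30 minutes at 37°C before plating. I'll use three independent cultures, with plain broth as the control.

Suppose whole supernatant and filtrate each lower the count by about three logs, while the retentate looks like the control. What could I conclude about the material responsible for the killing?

The useful comparison is between each fraction and the whole supernatant. Restoring both fractions to 3 mL puts their contents back near the original concentrations, and using complementary broth fractions keeps the medium background comparable. A drop from about 10^7 to 10^4 CFU/mL is also readily countable, so the matching kills are not simply two samples hitting the detection limit.

Could active material have stuck to the membrane or been inactivated during the spin? That would matter if the fractions failed to account for the starting activity. Here the filtrate alone reproduces the full three-log kill, so there is no missing activity to explain. Anything lost during processing was not needed for that effect.

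The inactive retentate fits as well. The small volume left above the membrane still contains small solutes, but these are diluted when you restore it to 3 mL. Membrane cutoffs are approximate, so the result gives a size class rather than a sharp molecular weight limit.

You could conclude that the killing under these conditions is accounted for by low-molecular-weight material, nominally below about 3 kDa, with no requirement for the larger proteins or other retained components. Lactic acid at low pH fits this result and is the leading candidate, although size alone does not distinguish it from other small metabolites or short peptides.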